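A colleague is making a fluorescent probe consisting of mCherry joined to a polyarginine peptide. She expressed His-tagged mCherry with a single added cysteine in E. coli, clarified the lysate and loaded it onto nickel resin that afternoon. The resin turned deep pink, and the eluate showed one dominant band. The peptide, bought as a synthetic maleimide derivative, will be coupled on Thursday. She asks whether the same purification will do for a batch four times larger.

A hasty review would see polyarginine and a His tag together and prescribe an overnight detergent treatment that this protein does not need.

That concern applies when a cationic or amphipathic peptide is part of the protein in the lysate. Such fusions can be soluble yet bind nickel poorly, possibly because the tag is masked. Mixing the unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and eluting with the same detergent level, can then improve capture.

Here the peptide is attached after purification. The column sees only tagged mCherry, so the peptide cannot interfere with binding. The pink resin and clean eluate agree with that reading.

She should scale up as planned, increasing the resin volume in proportion to the expected protein. She can clarify, load promptly, wash and elute with imidazole as before. She should then make sure the cysteine is reduced, exchange into thiol-free coupling buffer near pH 7, and add the peptide. A gel will show whether the larger batch is equally clean.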